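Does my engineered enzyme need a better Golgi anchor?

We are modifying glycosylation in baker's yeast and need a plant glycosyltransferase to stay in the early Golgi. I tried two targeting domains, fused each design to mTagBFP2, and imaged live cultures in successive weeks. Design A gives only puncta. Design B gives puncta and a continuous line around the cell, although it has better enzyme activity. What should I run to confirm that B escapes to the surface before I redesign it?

**Best answer:** The usual approach is to add an untagged strain and a plasma membrane marker, but a signal caused by your tag would pass both checks. One excludes autofluorescence, and the other merely confirms position. In baker's yeast, many mTagBFP2 fusions to organelle proteins appear spuriously at the plasma membrane, in some experiments and not in others. Your designs might therefore be retained equally well. Flipping the tag would retain the fluorophore in question, and good growth would settle nothing.

I would hold off on redesigning and do the following, of which the first three steps matter most.

1. Remake A and B with GFP, preserving each promoter, linker, tagged terminus and copy number.
2. Put all four strains on the microscope in the same session, using fresh cultures on at least three days. Tabulate the proportion of cells with a surface line by strain and day. An unrelated mTagBFP2 fusion is worth including, but a clean result from it does not vouch for B.
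3. Conclude that B escapes only if its GFP version also shows more surface signal than A reproducibly. If the line is exclusive to mTagBFP2, it is probably a tag artifact. In the meantime, record it as unverified and infer nothing about retention.
4. Test Golgi targeting on its own merits, since the internal signal is often sound. Image against an early Golgi marker and markers of other punctate compartments, using three replicates of around 30 cells. Accept a pair of puncta when they lie in one z-section and overlap by more than half their area.
5. Calculate colocalized puncta over total puncta for each channel, relying on the one with fewer puncta if brightness differs. Aim to exceed 44% for early Golgi and stay below about 5% for the rest. Treat late Golgi and early endosomes as a single compartment.

The mTagBFP2 problem is a qualitative observation from one laboratory, with no known cause or rate. B could really be leaking, and the GFP comparison is how you find out.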